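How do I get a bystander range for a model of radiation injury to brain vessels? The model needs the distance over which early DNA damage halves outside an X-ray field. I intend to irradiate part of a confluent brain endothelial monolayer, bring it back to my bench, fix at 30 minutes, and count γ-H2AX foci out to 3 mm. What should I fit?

Most people would subtract shams, normalise to the border and fit a decay curve. With your schedule, that would underestimate the range. Moving these cultures before fixation makes the half-hour profile fall more steeply, and your model would inherit the error. Shams cannot repair it, having no radiation-induced signal to lose.

Get the input right first. Leave each dish untouched in the irradiator for all 30 minutes, on a warmed stage in CO2-independent medium, and fix it there. Then fit the sham-subtracted profile and take your halving distance from that curve.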